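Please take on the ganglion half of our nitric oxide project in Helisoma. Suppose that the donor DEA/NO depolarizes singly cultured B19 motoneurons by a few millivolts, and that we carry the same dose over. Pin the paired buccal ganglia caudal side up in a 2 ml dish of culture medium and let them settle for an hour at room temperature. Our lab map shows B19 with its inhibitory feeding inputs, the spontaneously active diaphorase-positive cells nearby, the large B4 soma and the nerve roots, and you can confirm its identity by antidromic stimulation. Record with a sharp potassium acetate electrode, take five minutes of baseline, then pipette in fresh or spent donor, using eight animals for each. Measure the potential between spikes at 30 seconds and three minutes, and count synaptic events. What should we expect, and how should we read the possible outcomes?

A few millivolts is a small signal to look for in a ganglion. Inhibitory feeding inputs could move B19 by five or ten, and the donor will reach the cells that supply them. Electrical coupling may also shrink the response by lowering input resistance. I would therefore not be surprised by a weaker depolarization, or even a net hyperpolarization, with the direct action intact.

Delivery worries me less. DEA/NO has a half-life of roughly a quarter of an hour at room temperature, so it will still be releasing at three minutes, and nitric oxide diffuses a hundred micrometers in a few seconds. Mixing in 2 ml could blur the 30-second reading, but should be complete by the later one. Spent donor covers the breakdown products and the pipetting disturbance, and antidromic stimulation settles identity.

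That same fast diffusion makes me look again at the diaphorase-positive cells. They probably make nitric oxide, they are spontaneously active, and in a ganglion only a few hundred micrometers across, B19 is likely within their reach. Guanylyl cyclase responds at nanomolar concentrations, so their output could already be supplying much of the depolarization that an isolated neuron gets only from the donor. I cannot tell how much from staining, but I risk reading a flat trace as insensitivity when the pathway is already engaged. Counting synaptic events would not reveal that.

I will run the planned comparison and repeat it in ganglia given 1 mM L-NAME during the settling hour to suppress synthesis. Depolarization beyond spent donor with unchanged synaptic counts would be consistent with the direct effect carrying over, while hyperpolarization with more inhibitory events would point to the circuit. A response that appears or grows after L-NAME, especially from a more negative baseline, would suggest masking by endogenous nitric oxide. If both conditions stay flat, I will report no detectable response at this dose, leaving shunting and incomplete inhibition open.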